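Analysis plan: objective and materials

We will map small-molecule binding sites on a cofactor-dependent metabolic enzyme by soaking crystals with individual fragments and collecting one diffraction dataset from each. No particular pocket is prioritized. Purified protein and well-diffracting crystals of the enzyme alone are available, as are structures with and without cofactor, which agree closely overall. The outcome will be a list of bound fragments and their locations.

Our default material will be enzyme co-crystallized with saturating cofactor. PanDDA detects departures from the average density across crystals, so the unbound state must be locally reproducible. The existing apo crystals offer one more pocket, but loose cofactor-binding loops could produce enough false events to overwhelm the real ones. Resolution and overall agreement cannot exclude this. Ligands for a common cofactor's pocket would also probably be unselective.

First, we will compare missing residues, weak density and B-factors around the cofactor site in the two structures. If cofactor improves order, or the comparison is ambiguous, the default stands.

Second, we will add cofactor before setting drops, targeting L/(L + Kd) above 0.95, where L is its free concentration in the drop and Kd its dissociation constant. For NAD, we will start with 5 mM and 20 mg/ml protein. We will allow 15–30 minutes on ice as a precaution and exclude substrates and inhibitors.

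Third, we will test a fragment-free version of the intended soak, which is 100 mM fragment in 10% DMSO for 24 hours. Cofactor density and loop order must survive. Falling occupancy will prompt addition of cofactor to all soaks.

Fourth, we will run PanDDA on about 40 solvent-only crystals and some fragment soaks. Repeated events on the same loops, especially in controls, will be treated as heterogeneity. We will complete the ground-state model, including partly ordered termini, and change protein state if they persist. Because the evidence favoring holo crystals is slim, this pilot will decide whether the library goes ahead.

Finally, we will screen and examine unexplained density beside convincing ligands, which may represent real fragment-stabilized conformations. We will identify hits supported mainly by event maps, assume no particular hit rate and make no claim of inhibition.

Apo screening, with clustering by conformation if useful, is reserved for a clean apo pilot or a later decision to target the cofactor pocket.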